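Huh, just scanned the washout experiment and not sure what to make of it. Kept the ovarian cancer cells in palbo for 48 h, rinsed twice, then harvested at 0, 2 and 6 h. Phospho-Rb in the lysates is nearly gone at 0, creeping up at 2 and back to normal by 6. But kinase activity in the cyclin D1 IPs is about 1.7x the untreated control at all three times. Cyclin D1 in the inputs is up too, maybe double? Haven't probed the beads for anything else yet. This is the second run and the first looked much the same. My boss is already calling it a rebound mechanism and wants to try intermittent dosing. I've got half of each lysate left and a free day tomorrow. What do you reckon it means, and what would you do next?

My bet is that cyclin D1 complexes accumulate during treatment, and the IP reveals their activity because palbo washes off the beads. That explains why activity is already high at 0 h, when Rb phosphorylation is still suppressed. Twice the cyclin D1 could account for the whole 1.7-fold rise. So far, the cells show recovery, with no evidence of an overshoot.

Tomorrow, repeat the IPs from untreated, 0 h and 6 h lysates, with an IgG control. Split each three ways: a kinase reaction, a reaction with 1 µM palbo added, and a blot for cyclin D1, CDK4, CDK6, p21 and p27. Quantify the inputs on unsaturated exposures too.

If activity per recovered CDK4/6 is flat, you simply have more complex. If it rises, the complexes may be more active, and reduced p21 or p27 binding would be a lead. In p21-rich cells, a few hours of palbo seems to leave the active CDK4 in p21-free complexes, though that may not hold at 48 h. To check, deplete p21 from spare lysate and see whether the activity remains in a cyclin D1 IP of the supernatant. If added palbo leaves substantial signal above IgG, suspect another kinase, such as CDK2.

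Your boss could still be right, since the extra complexes might drive an overshoot later. Next, follow phospho-Rb, total Rb and EdU at 6, 12, 24 and 48 h after washout, remembering that synchronized release alone gives an S-phase burst. Then compare cell numbers under continuous and intermittent dosing over about two weeks. A real rebound could actually argue against drug holidays.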